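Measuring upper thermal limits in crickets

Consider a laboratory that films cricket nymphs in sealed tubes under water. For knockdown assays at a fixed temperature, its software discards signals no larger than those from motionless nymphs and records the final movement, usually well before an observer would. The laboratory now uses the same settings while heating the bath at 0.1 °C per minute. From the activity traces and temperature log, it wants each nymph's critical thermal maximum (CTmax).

The direction of scoring bias must be established for each assay type. Missed twitches make endpoints early, but a single artifact after coma makes them late. On a ramp with a static threshold, artifacts probably dominate, so treat CTmax as more likely too high. The error is heating rate multiplied by delay: twenty minutes here adds 2 °C.

Recalibrate with dead nymphs over the full ramp, review detections long after activity collapses, and subtract manual from automated scores for a subset of each assay and treatment. The evidence is too limited to support a universal correction.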